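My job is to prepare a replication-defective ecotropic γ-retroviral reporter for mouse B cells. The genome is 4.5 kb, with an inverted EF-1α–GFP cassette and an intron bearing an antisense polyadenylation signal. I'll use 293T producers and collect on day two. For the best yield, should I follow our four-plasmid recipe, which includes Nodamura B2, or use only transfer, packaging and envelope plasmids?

The obvious concern with an elaborate construct is size, but 4.5 kb fits comfortably within the packaging limit.

What gives me pause is inheriting a recipe that manages a defect this design eliminates. Interventions seldom do just one thing, and when their intended action becomes needless, the incidental ones decide the outcome.

B2 is there to quiet the response to paired sense and antisense RNA. My intron is designed to end the antisense strand early, preventing that pairing. In such vectors B2 turns out to reduce titer, perhaps because it occupies parts of the genome needed for packaging. The seemingly cautious recipe would likely leave me with fewer labelled cells, though I can't say how many fewer.

I'll take the three-plasmid route and keep B2 for inverted constructs lacking this intron. I'll count wells under 20% positive, hoping for a million or more transducing units per mL. If I'm well short, my next move is to check for competing backbone splice sites around the packaging signal, with B2 still left out.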